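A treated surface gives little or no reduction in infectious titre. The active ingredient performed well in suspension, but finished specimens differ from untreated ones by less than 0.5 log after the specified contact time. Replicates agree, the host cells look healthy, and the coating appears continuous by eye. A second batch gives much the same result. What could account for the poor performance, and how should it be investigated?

Most likely the active is buried in the binder or too scarce at the surface, since suspension tests give it far better access to the virus. Consistent batches suggest a formulation or process problem.

Run these alongside untreated controls:

- Test lightly abraded specimens. Improved activity indicates burial, so use less binder or apply the active as a topcoat.
- Test active dried onto bare substrate, with and without your cure. Activity lost on curing calls for gentler conditions.
- Compare your usual inoculum with a low-protein one, since protein can quench the active. If that helps, increase the loading.

Check also that the inoculum stays wet and controls retain enough virus to show a reduction. Bare metal can itself inactivate virus, masking a working coating. If controls lose well over 1 log, repeat alongside plastic dishes, and if those retain much more virus, try a brief drying test. If controls hold up and nothing helps, try longer contact and check the surface by XPS before changing the active.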